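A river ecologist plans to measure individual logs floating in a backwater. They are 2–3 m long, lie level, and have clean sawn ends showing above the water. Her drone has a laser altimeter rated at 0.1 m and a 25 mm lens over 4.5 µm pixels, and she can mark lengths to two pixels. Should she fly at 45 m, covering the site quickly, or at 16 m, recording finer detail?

Hidden ends are the familiar difficulty with floating wood, but these ends are exposed. The choice turns on the use of a measured distance as a scale factor. If that distance is uncertain by a roughly constant amount, shortening it makes every derived size less certain, however crisp the image.

For a 2.5 m log, marking contributes 0.23% at 16 m and 0.65% at 45 m. Adding the rated height error in quadrature gives totals of 0.7% at both heights, so the detailed view seems to cost no precision. With a height error of 0.35 m, however, the totals become 2.2% and 1.0%. The slower survey would then give twice the scatter.

The second calculation is probably nearer the truth. With such equipment, lengths of straight dolphins are two to three times more precise from 40–50 m than from 16 m, which points to an effective height error of 0.3–0.4 m. She should therefore plan on 45 m. Because a backwater may affect the laser differently, she should first tape several logs, photograph them in separate hovers at both heights, and compare the mean and standard deviation of the errors.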